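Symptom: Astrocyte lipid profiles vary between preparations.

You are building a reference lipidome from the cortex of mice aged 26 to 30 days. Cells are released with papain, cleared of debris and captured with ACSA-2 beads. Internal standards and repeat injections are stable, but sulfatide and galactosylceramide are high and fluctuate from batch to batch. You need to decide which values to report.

Likely cause: These lipids are abundant in oligodendroglia, which can supply one in three captured cells. Extra ACSA-2 columns tend to retain them again, and myelin removal beads may miss those with little myelin.

Action: Prepare fresh cells, trap the O4-positive population using anti-O4 beads and a column, and add ACSA-2 beads afterwards to whatever passes through. Aim for about 85% astrocytes and no more than 5–10% O4-positive cells. The expected gain is not firmly established, so verify it by flow cytometry against an undepleted portion. Regard remaining myelin lipids as possible carry-over.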